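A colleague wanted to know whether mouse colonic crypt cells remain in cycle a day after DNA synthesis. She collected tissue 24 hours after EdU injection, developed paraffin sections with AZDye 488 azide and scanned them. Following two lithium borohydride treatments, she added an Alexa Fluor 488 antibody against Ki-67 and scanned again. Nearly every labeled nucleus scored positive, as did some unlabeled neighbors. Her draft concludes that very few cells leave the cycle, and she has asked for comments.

EdU clicked with AZDye 488 remains bright in mouse paraffin sections even after two borohydride treatments, although similar dyes on antibodies fade. Her second scan therefore records EdU plus Ki-67, and near-total overlap is expected whatever the cells were doing. It establishes neither continued cycling nor exit. The positive neighbors show that the antibody works, but cannot validate the double positives.

I recommend withdrawing the percentage and staining an adjacent section with far-red Ki-67, keeping green exclusively for EdU. If only the green conjugate is available, she should image it first, bleach with 1 mg/mL lithium borohydride for 15 minutes, verify that the nuclei are dark, and click afterward. The click still works on treated tissue.

To assess the original run, she can repeat it with the Ki-67 antibody omitted and the exposure and threshold unchanged. Any EdU nucleus called positive there is a false positive. This control matters because the persistence has only been described qualitatively, and there is no established correction factor to subtract.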